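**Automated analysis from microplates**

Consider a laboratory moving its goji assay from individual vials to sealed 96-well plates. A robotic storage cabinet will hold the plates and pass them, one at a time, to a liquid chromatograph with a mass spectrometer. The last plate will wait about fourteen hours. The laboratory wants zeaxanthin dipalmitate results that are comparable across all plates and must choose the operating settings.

Set both the storage cabinet and the injection compartment to 20 °C, since the extracts will spend time in each. Use two volumes of ethanol to one of methyl tert-butyl ether as the sample solvent, and shield the plates from light.

Plate stores are commonly refrigerated to slow degradation, yet an analyte must also remain in solution. In goji extracts waiting in autosampler vials, zeaxanthin dipalmitate shows a steady signal at 20 °C and an hourly loss of about a tenth at 10 °C, probably through gradual crystallization. A loss of that kind in the cabinet would make later plates seem to contain poorer fruit.

That rate comes from vials and may not carry over exactly to wells. If other users need the cabinet cold, first divide one extract, near the top of the linear range, between two sealed plates. Hold one cold and one at 20 °C for fourteen hours, then sample them alternately several times, neither warming nor shaking them. A cold shortfall exceeding injection variability rules out that setting. For routine goji work, reserve the system at 20 °C.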